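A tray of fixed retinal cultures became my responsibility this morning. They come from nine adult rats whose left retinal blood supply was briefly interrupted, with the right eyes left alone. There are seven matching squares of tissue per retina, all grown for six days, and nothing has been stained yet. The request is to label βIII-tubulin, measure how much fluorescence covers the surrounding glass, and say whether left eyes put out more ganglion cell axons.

I should add GFAP to the staining and score only GFAP-negative axons at a set distance. Coverage alone would mix two responses, since ischemic retina releases more astrocytes and Müller cells, some of them positive for βIII-tubulin. The left eyes could win on glia alone.

So I'll label both proteins plus nuclei, have someone hide the sample identities, and draw an outline 200 µm beyond each square. Every slender, continuous tubulin fiber crossing it counts, provided the fiber itself has no GFAP. A missing nucleus proves nothing, as glial processes often stay anchored in the tissue. Where the colors coincide, I'll step through confocal slices to look for an axon traveling on a glial process. Blanket removal of GFAP pixels would particularly shortchange the ischemic side.

Outgrowth varies a lot, so the attached squares get averaged within each retina, leaving nine left-right pairs. Glia get their own columns: outside GFAP area over explant area, and the number of double-labeled cells. I don't know how much of the tubulin coverage they account for, so I'll estimate that from these images.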